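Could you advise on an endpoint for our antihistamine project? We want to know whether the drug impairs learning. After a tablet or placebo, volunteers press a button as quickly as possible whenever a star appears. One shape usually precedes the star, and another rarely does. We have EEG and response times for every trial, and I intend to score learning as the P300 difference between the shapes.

Drowsy volunteers may know the rule yet seldom prepare, and the P300 enhancement appears to follow preparation on each trial. Run two comparisons within each volunteer first. Pair trials from the two shapes with similar response times, and average predictive minus weakly predictive amplitude. Then, for the predictive shape alone, subtract amplitude in the slowest third from that in the fastest. If matching removes your difference and the speed split recreates it, your endpoint reflects cue use, so test knowledge by forced choice. Laboratories disagree on this pattern, so check it under both treatments.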